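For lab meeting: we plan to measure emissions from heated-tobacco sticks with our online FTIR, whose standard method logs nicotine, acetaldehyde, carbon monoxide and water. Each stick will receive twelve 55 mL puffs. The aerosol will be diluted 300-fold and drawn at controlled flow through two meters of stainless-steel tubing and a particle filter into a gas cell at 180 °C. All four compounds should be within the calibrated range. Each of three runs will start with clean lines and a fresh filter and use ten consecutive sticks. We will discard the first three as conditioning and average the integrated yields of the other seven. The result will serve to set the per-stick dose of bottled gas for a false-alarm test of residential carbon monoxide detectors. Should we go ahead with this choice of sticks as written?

Let's start from what the number is for. We are setting a bottled-gas dose for carbon monoxide detectors, so the question is whether sticks four through ten give a representative carbon monoxide yield.

Those sticks meet dirtier tubing and a more loaded filter than the first three, or than a calibration gas would. For nicotine, that could matter a great deal, since it sticks to steel and deposits, and three sticks might not bring it to a steady state. Water could lag too. But carbon monoxide neither condenses nor appreciably adsorbs under these conditions, and it passes through a particle filter. It should arrive equally well from the first stick and the tenth, so our dose does not depend on conditioning being complete.

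Could the accumulating material bias it indirectly? A loaded filter could reduce flow, but our flow is controlled. Changing water levels could interfere spectrally, but we dilute 300-fold, measure water alongside it, and expect both to be within calibration. Carbon monoxide also has a distinctive band well away from the main nicotine and acetaldehyde absorptions.

We might also wonder whether later sticks burn hotter in a warm device. These devices regulate their heaters to stay below combustion, so a large drift seems unlikely, and consecutive use is a reasonable scenario for a false-alarm test anyway.

Discarding three sticks is therefore probably unnecessary for carbon monoxide, but it costs little. We still have 7 × 3 = 21 sticks, with three separate runs to show repeatability.

We should go ahead with the sticks as written. We can be confident that the last seven will give a suitable carbon monoxide dose, and we expect ordinary stick-to-stick scatter with little trend through each run.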